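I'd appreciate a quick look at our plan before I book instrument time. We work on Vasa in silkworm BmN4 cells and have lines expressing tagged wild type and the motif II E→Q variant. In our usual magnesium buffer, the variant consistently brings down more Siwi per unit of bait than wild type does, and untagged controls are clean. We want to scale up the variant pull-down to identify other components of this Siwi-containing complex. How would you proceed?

Go ahead with the variant and your current buffer. E→Q is risky when it is borrowed for an untested helicase, where it may clamp RNA yet weaken partner binding. That situation calls for wild type and a comparison of EDTA and nucleotide conditions. Your variant already beats wild type for the very complex you want, and it is an established Vasa trap.

Grow at least three independent cultures each of the variant, wild-type and untagged lines. Keep the ratios of cells, buffer and beads that worked at small scale, along with your binding time and washes. Process matched samples together in the cold.

Blot a little of each eluate for Vasa and Siwi to check that enrichment survived scaling up, then submit the remainder. Identify proteins reproducibly enriched over the untagged control. Among those, prioritize ones that rise with Siwi in the variant after normalizing to bait.

Confirm the strongest candidates by immunoprecipitating them and probing for both Vasa and Siwi, since association with the bait alone does not establish membership in that complex.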